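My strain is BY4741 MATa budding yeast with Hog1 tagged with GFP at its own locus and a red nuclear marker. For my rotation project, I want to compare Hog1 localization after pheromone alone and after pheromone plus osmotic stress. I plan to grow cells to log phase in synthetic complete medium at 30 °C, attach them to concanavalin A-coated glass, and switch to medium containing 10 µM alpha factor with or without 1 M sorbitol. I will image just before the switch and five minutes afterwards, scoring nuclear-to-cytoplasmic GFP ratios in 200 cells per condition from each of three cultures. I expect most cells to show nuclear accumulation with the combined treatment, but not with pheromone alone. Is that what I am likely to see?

The two treatments differ by 1 M sorbitol, a strong stimulus that normally drives Hog1 into the nucleus within a few minutes. At this dose, adaptation takes tens of minutes, so a five-minute image should catch the accumulation well before it reverses.

Could pheromone block that response? The mating and osmotic pathways share Ste20 and Ste11, but the Sln1 branch activates Pbs2 independently of both, and BY4741 has that branch. The stimuli also arrive together, leaving little time for pheromone-induced feedback.

Could pheromone alone move Hog1? It signals mainly through Fus3 and Kss1, and any indirect Hog1 activation from wall remodelling and shmoo formation should take much longer than five minutes. The strain makes Bar1 protease, but 10 µM alpha factor in fresh medium should remain saturating over this interval. Both conditions share the coating and medium switch, and the pre-switch images will reveal any accumulation caused by mounting.

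I also need to consider whether the ratio means the same thing in both conditions, since only the sorbitol cells will shrink. Water loss concentrates GFP, but it does so in both compartments, so that largely cancels in the ratio. Shrinkage may shift the focus or nuclear boundary, but the red marker locates the nucleus independently of Hog1 in each image. Residual optical effects should be small beside the change from diffuse fluorescence to a distinctly bright nucleus. Tagging at the native locus avoids overexpression, and 200 cells from each of three cultures is ample for a majority response.

None of these risks changes the prediction. I expect nuclear accumulation in most cells given pheromone plus sorbitol, and ratios near baseline with pheromone alone. The experiment should go ahead as planned.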